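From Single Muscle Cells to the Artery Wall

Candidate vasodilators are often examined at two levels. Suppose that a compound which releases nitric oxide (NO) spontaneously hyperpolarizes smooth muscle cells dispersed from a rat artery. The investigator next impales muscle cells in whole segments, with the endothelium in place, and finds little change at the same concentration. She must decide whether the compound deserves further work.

Rejecting it now would be premature. Endothelium makes NO, and dispersal separates muscle from that supply. Where the native supply saturates a response, an active compound appears inert. This is called occlusion.

The decisive step is to lower native production and repeat the dose.

1. Assign segments to an NO synthase inhibitor, such as L-NAME, or to vehicle for an equal time. Leave guanylyl cyclase unblocked, since the compound acts through it.
2. Apply the original concentration and read the voltage at fixed times.
3. Calculate each response as voltage after minus voltage before, and compare the groups directly.
4. Extend the incubation in further segments until any recovery stops growing.

Hyperpolarization that returns toward the single-cell value supports occlusion. Because NO hyperpolarizes these cells, the inhibitor alone should make the baseline less negative, as should an NO scavenger. If nothing returns, consider incomplete inhibition, poor penetration, opposing signals from other cells, and changes caused by dispersal.

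The evidence behind this procedure is narrow and comes from neurons. Basal release in an artery may fall well short of saturation, so test each vessel type.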